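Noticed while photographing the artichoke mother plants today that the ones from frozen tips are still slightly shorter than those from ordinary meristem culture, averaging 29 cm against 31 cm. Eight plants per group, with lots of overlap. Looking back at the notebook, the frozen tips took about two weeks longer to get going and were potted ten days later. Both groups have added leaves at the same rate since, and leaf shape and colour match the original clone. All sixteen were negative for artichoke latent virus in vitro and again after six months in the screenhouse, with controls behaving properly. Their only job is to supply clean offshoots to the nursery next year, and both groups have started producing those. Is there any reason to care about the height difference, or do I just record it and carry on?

I can record it and carry on. A 2 cm gap with eight plants per group and plenty of overlap is consistent with ordinary variation, and potting ten days later could easily account for it anyway. A slow start is normal after freezing. What matters for the nursery is that the plants have tested negative twice, look true to type, and are making leaves and offshoots.

For the notebook: "Mean height 29 cm after cryotherapy and 31 cm after meristem culture, eight plants each, ranges overlapping. Cryotherapy group potted ten days later. Leaf production equal, appearance true to type, and both groups producing offshoots. All negative for artichoke latent virus in vitro and at six months. All retained."

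I'll file today's photographs with that entry, keep to the usual screenhouse and testing routine, and label offshoots by mother plant so next year's batches stay traceable.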